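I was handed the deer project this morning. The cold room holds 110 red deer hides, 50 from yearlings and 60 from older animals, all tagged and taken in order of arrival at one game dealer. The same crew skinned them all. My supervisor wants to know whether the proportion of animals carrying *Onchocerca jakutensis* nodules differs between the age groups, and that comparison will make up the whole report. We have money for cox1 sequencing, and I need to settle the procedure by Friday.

The usual approach is to search the inside of each hide, and its flaw is that it misses whatever stays on the carcass. In red deer that means much of the *O. flexuosa*, whose nodules sit mainly in the fascia over the back muscles. If I had to say which species were present or which dominated, I would need the carcasses too.

My question, though, concerns only *O. jakutensis* nodules. These adhere to the hide, so the right material is already in the cold room, and I have no reason to go back to the dealer.

I will go over every inner surface with equal effort, paying most attention to the lower back and thighs, and log nodules by tag and body region. I will confirm the species by morphology and cox1, since position does not identify a worm. For each age group I will divide confirmed carriers by hides examined, then estimate the difference with a 95% confidence interval. I can report that as the age difference in *O. jakutensis* nodule prevalence.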